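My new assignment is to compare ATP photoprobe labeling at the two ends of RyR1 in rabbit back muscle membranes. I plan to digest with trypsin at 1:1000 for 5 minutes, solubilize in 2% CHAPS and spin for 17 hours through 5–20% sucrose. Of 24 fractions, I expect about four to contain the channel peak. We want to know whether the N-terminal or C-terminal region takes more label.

Those four tubes would tilt my answer against the C terminus. Under these conditions most of the heavily labeled 70-kDa C-terminal fragment stays well above the channel, although the channel sediments as if intact. Overlapping fragments left in the peak could make that end look accounted for.

So I need all 24 fractions, the pellet and an unspun portion of solubilized digest, plus a matching set labeled with excess ATP. I'll compare proportional loads of input, peak, pooled remainder and pellet on a single gel, then trace the depleted band tube by tube.

The calcium pump sediments beside the shed piece and also has ATP-competable label. I'll confirm my band by N-terminal sequencing before crediting it to RyR1.

Label divided by stain, minus the same ratio with ATP, gives me specific labeling per unit protein. For shares, my first attempt will be to sum linear, load-corrected competable signals and check them against undigested RyR1. I won't rank the two ends until the upper fractions are counted.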